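Dear colleague,

Two borrowed numbers, the permeabilities of a cell to sodium and chloride, can halve a reported voltage change. Physiologists use them to calculate the voltages against which a dye is calibrated. Set them too high and the dye appears more responsive than it is, although the calibration looks perfectly smooth.

Microscopists who press a tiny probe into arteries have a related trouble. Their equation assumes a sugary surface coat, so on bare patches it obligingly reports a short coat on a stiff cell. An artery that has lost coverage then seems to have a thinner coat. In both fields, an untested premise ends up disguised as a measurement. Now to your proposal.

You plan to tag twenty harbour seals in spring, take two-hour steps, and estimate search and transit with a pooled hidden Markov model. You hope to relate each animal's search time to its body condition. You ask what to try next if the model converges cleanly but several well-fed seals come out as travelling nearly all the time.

Your premise is that searching comes in one size. Just as bare artery must be described as coated, a seal meandering around a patch must be described as either searching tightly or travelling. Transit takes part of that movement, so a difference in search scale looks like a difference in foraging time. The physiologist can roughly repair things with a multiplier. You can't, because some seals lose almost no search time and others lose a great deal.

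I would next fit a pooled model with focused search, broad search and transit, and I'd do so even if the first results pleased you. Give it about 25 plausible random starts. Map both versions, and keep the new state if the meanders leave transit and only fast, directed swimming remains. Then list focused, broad and total search for every seal, and see whether your travellers still stand apart.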